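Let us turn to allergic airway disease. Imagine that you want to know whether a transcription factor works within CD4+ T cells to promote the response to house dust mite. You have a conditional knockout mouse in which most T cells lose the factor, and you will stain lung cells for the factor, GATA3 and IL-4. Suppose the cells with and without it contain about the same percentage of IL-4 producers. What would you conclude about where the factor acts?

It is tempting to say that it acts outside the responding cell. But that assumes that the cells keeping the protein, the escapers, are normal, and you have not yet measured a normal cell.

Consider Bcl11b deleted by dLck-iCre. During infection with the gut worm Heligmosomoides polygyrus bakeri, both escapers and deleted CD4+ cells in the mesenteric lymph nodes shift towards low GATA3, and fewer of their GATA3-high cells make IL-4. Nevertheless, mutant cells do worse than control donor cells sharing the same host, so they have an intrinsic defect. The escapers probably suffer because the deleted majority provides too little IL-4. This shared impairment isn't established for the allergic lung or for other genes, so we find out what our own escapers are doing.

First, from the outset, give separate control mice the same dust mite exposure. The ideal animals carry Cre and no floxed allele. Compare their lung CD4+ cells with your escapers. Escapers that respond equally well can serve as controls. If they respond less well, their likeness to deleted cells cannot exclude an intrinsic requirement.

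Second, place mutant cells and independently derived control cells in one animal. A workable recipe is to irradiate CD45.1 hosts lethally and give them a 1:1 mixture of CD45.2 mutant marrow and CD45.1/CD45.2 Cre-negative floxed marrow. Wait at least eight weeks before giving the allergen.

Third, stain for both CD45 variants. Cells with only CD45.1 belong to the host and are excluded. Double-positive cells are your controls, and cells with only CD45.2 come from the mutant. Calculate the percentage of each donor's CD4+ T cells that is GATA3+ IL-4+.

If the controls respond and the mutants lag in that same lung, conclude that the defect lies within the mutant cells.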